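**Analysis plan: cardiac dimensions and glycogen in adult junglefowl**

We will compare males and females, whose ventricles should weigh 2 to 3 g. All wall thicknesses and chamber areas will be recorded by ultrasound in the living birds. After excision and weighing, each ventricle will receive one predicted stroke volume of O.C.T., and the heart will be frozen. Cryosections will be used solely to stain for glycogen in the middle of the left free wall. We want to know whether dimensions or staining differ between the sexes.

**Tissue preparation.** A full predicted stroke volume of O.C.T. is expected to rupture the right ventricular wall when a heart like this is frozen. That matters when wall thickness or chamber shape is to be read from the frozen specimen, and such work calls for half the volume. Here, every dimension will be on file before any medium is injected, and the stained fields lie within the left wall. A torn right wall can alter neither outcome, so preparation will follow the usual routine.

**Dimensions.** Ultrasound readings will be taken at end diastole and averaged to give one value per bird for each variable. Each variable will be modelled against sex, with body mass as a covariate.

**Staining.** Sections from both sexes will be stained together and imaged at fixed settings. An observer unaware of sex will score the left wall fields, and scores will be averaged within each bird.

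**Reporting.** We will give sex differences with 95% confidence intervals, treating the bird as the unit of analysis and retaining hearts whatever the state of the frozen right wall.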